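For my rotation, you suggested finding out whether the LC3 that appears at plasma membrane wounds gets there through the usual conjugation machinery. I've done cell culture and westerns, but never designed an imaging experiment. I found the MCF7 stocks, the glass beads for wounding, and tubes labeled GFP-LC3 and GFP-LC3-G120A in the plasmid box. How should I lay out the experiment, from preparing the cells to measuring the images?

Compare both constructs in parental and ATG5-knockout MCF7. G120A lacks the glycine needed for lipid attachment, but can stay diffuse in parental cells even when conjugation is dispensable, possibly because endogenous lipidated LC3 outcompetes it.

1. Obtain or make the knockout, and confirm by western that it lacks LC3-II even after chloroquine. Sequence both plasmids. Seed both lines on coverslips, transfect at about 60% confluence with roughly 0.5 µg DNA per 12-well, and wait 24 hours.
2. For each construct in each line, prepare wounded and unwounded coverslips. Add a control starved for two hours in EBSS with 100 nM bafilomycin, which should induce puncta only with normal GFP-LC3 in parental cells.
3. Wound in warm, calcium-containing medium with about 1 mg/mL fixable red dextran to label injured cells. Sprinkle on beads, rock gently about ten times, and rinse. Practice first, aiming to keep most cells attached.
4. Fix after 5, 15, 30 and 60 minutes in 4% paraformaldehyde for 15 minutes. Stain with far-red wheat germ agglutinin and DAPI.
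5. Take confocal stacks with identical settings, choosing fields by dextran. Exclude very bright GFP cells, which can form aggregates.
6. In Fiji, with filenames blinded, score the fraction of dextran-positive cells with peripheral LC3 patches and measure patch intensity relative to cytoplasm. Subtract each combination's unwounded baseline, since knockouts can accumulate aggregates. Aim for 50 cells per condition in three independent experiments.

Pilot normal GFP-LC3 in parental cells first to choose the time point. If both constructs reach wounds in knockouts, conjugation is dispensable. If only normal GFP-LC3 in parental cells does, that supports a requirement. Then confirm with ATG7 knockdown or knockout, checked by western. If bead wounds prove hard to locate, live laser wounding gives you a known site.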